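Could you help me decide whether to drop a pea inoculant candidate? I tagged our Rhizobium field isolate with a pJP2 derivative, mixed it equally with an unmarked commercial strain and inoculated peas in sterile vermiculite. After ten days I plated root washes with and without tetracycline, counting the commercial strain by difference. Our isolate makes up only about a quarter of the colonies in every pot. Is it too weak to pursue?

The usual approach equates resistant colonies with your isolate, but any cells that shed the plasmid get credited to its rival. Some wild rhizobia readily lose pJP2 despite its RK2 par genes, and half retention would give your result with equal competitors.

Grow the tagged isolate alone without antibiotic, both for about 20 generations in broth and for ten days on peas. Plate nonselectively and patch at least 100 colonies from each onto tetracycline. If loss appears, identify sensitive colonies from the mixed pots by strain-specific PCR and recount before dropping anything.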